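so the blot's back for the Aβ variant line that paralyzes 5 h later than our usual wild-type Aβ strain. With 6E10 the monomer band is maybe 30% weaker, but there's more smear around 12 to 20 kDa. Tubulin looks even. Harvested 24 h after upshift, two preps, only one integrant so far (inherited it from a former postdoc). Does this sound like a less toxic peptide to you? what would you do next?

Possibly, but my first bet is lower expression, a different marker or another quirk of that integrant. The smear could mean that monomer has shifted into oligomers, so total Aβ may not be lower, but SDS gels can create such species and 30% from two preps is within blot noise.

1. Check both strains' markers and backgrounds. Rollers carrying rol-6 tend to paralyze later than intestinal GFP lines with the same construct, so a roller variant can look falsely protected beside a GFP reference. If the markers differ, repeat against a wild-type Aβ strain with the variant's marker to see how much delay remains.
2. Sequence the transgene. 6E10 binds roughly residues 3 to 8, so a substitution there could weaken the signal. In that case use 4G8, which binds residues 17 to 24.
3. Measure transcript by qPCR and total Aβ by dot blot dilution series in three or four stage-matched preps. Harvest before either line paralyzes, and include the pellet, solubilized in formic acid. Less RNA points to dose, whereas equal RNA with less protein suggests turnover.
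4. Outcross both lines to the same smg-1 temperature-sensitive stock, and make at least two more independent variant lines. Extrachromosomal arrays will do for a quick look if you make wild-type Aβ arrays alongside.
5. Plot paralysis time against total Aβ for all the lines.

If the variant is consistently later with the same marker and at comparable Aβ levels, you have a good case for lower toxicity, and the smear becomes worth pursuing on native gels.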